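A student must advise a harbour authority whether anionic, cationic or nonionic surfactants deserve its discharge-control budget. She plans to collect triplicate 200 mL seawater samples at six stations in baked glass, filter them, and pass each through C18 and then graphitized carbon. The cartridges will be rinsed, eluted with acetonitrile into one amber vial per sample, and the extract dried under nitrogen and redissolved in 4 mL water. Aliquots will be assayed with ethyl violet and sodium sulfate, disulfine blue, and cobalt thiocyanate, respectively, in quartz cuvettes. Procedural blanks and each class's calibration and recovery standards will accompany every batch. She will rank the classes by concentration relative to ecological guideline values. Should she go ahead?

Each of these assays measures colour carried into an organic phase by a surfactant. Ethyl violet pairs with anionic surfactants, disulfine blue pairs with cationic ones, and cobalt thiocyanate associates with polyethoxylate chains. The ranking holds only if each class is free to react in the presence of the others.

Sea salt could carry dye across, but rinsing the cartridges should remove most of it. Blanks should expose contamination, and the recovery standards should reveal adsorption to glass or poor elution, which is a real possibility with plain acetonitrile on graphitized carbon. Filtration loses particle-bound material, particularly cationics, but is defensible when comparing with guidelines for dissolved concentrations.

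The harder problem is that all three classes end up in one vial, concentrated fiftyfold. Anionic and cationic surfactants form stable ion pairs with each other, competing with the dyes. Anionics are usually more abundant, so they could suppress most of the disulfine blue response while losing only a little of their own signal. A harbour with significant cationic pollution could then look like one with none. Because cationics often have low guideline values, that loss could reverse the ranking. Cationics can also respond to cobalt thiocyanate and inflate the nonionic result. Standards run one class at a time would miss these interactions, and the blanks would look clean.

She should not proceed unchanged, as I am fairly confident that the combined extract risks understating cationics, although the extent depends on the actual mixture. She should first separate the extract by ion exchange into anionic, cationic and nonionic fractions before the colour assays. She should also validate the whole procedure using harbour water spiked with all three classes together, including a small cationic addition against an anionic excess. If that addition is recovered acceptably, the ranking should be a reasonable basis for advice.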